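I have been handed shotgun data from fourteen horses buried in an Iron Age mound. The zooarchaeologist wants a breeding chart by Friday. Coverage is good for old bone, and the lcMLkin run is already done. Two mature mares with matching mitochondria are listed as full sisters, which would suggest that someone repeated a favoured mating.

Before drawing anything, I need to exclude dam and daughter. Their estimated unshared fraction, k0, can reach sibling values despite good coverage. I'll plot pseudo-haploid mismatch along the autosomes, taking b from unrelated horses and widening 1 Mb windows until noise is well below 0.25b. A steady 0.75b means dam and daughter, while long stretches at 0.5b, 0.75b and b mean sisters. If a horse panel supports imputation, I'll also see whether identical-by-descent segments cover nearly everything or about three quarters. Inbreeding would shift these expectations, so I'll inspect homozygosity. Anything ambiguous stays "first-degree, unresolved".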